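Shuffling the connection strengths of a simulated neural network is meant to reveal how much its performance owes to learned wiring. But shuffling can also leave neurons short of inhibition, probably destabilising activity. Performance collapses, even though an untrained network with the right overall balance can do nearly as well as the trained one.

A double mutation in the scaffold protein TKS5 is meant to test whether lipids recruit it to endosomes. Recruitment vanishes, but chiefly because one substitution breaks association with a partner protein. Removing lipid binding alone does little.

Each intervention takes away two things, and the loss is charged to one.

**Exercise**

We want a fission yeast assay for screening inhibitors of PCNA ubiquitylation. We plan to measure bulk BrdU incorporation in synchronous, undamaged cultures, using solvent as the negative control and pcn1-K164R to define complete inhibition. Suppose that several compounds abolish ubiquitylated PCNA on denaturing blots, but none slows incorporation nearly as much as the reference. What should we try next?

**Solution**

The benchmark changes the protein as well as preventing its modification, so it may carry a second defect. K164R corresponds to the shuffle or the double mutation, ubiquitylation to wiring or lipid binding, and PCNA's ordinary work to stable activity or partner association. The screen may therefore demand an effect that no selective inhibitor could deliver, and discard good compounds.

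K164R can behave as a partly defective PCNA. Deleting the ubiquitin ligase Rad18 leaves bulk progression nearly normal, and deleting Rad18 or the SUMO ligase Pli1 fails to reproduce the allele's reduced DNA-bound Polε. Both defects probably come from the substitution.

Since other laboratories report mixed results, first compare wild type, rad18Δ, K164R and the double mutant. If marked slowing occurs only with K164R, make rad18Δ the benchmark and drop the bulk readout. Retest the compounds for its milder signature: delayed late regions at equal overall replication, less chromatin-bound PCNA in late S phase, and more gaps detectable with S1 nuclease.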